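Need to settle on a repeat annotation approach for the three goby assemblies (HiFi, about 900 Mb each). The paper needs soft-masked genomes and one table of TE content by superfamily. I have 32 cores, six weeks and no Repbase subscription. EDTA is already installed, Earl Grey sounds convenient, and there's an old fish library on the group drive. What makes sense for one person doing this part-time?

I'd use Earl Grey with the free Dfam database. It automates library building and consensus extension, which saves your time, and needs no Repbase.

1. Install the container or conda package, including the Dfam partition covering fish, and test it on one scaffold.
2. Run the assemblies one at a time on 32 cores, after purging haplotigs. Allow several days to a week each.
3. Pool the three libraries and remove redundancy with cd-hit-est at 80% identity over 80% of the shorter sequence. A shared library makes the species comparable.
4. Run RepeatMasker on each assembly with that library (-lib), plus -xsmall for soft-masking, -gff and -a.
5. Sum non-overlapping bases by superfamily from the .out files, since the standard .tbl summary omits many superfamilies. Report Mb and percentage of assembly, with a row for Unknown, which is often sizeable in fish.

That should leave about two weeks spare. Spend an afternoon checking the 20 most abundant unknown families for TE domains and tandem repeats, and screen the library for host genes before final masking. If you get a Mutator (MULE/MuDR) row, align those families' translated consensuses to trusted Mutator catalytic (DDE) domains, since fish libraries can inherit that label from doubtful database entries. Count the families that pass and list the rest as unconfirmed.

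If installation takes more than a day, substitute RepeatModeler2 with -LTRStruct from the Dfam TE Tools container. EDTA is useful for intact LTR elements, but its vertebrate classifications need more checking. Skip the old fish library, which will miss many goby families.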